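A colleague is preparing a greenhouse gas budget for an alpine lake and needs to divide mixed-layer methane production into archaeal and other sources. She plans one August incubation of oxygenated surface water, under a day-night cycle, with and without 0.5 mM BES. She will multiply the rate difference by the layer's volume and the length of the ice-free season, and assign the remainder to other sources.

Net methane production goes up under BES in approximately one in three incubations of this kind, for reasons that remain unclear. Her calculation would then yield a negative archaeal source and a remainder larger than the total. Even a plausible result could mislead if stimulation has cancelled some inhibition, and scaling up would spread that error across the season.

She should sample on several dates, because August's response need not hold in September. Each run needs triplicates read every 6–24 hours for 96 hours, with parallel comparisons in darkness and in 0.22 μm filtrate to examine light dependence and abiotic chemistry.

The essential revision is to measure mcrA and methanogen 16S rRNA genes and transcripts as each run begins and ends. A lower or unaltered rate should be interpreted only beside these markers. They can support a contribution, although they cannot supply a flux.

The budget can proceed using net production from untreated bottles. For any date on which BES raises production, she should leave that total undivided.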